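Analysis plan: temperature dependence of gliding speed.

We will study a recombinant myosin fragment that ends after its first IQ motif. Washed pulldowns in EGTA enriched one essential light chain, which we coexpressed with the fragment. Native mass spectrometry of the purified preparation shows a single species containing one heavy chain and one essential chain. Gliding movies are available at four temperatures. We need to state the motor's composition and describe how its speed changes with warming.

Pulldowns can misrepresent a neck with several IQ motifs, because a tight partner survives washing while calmodulin escapes from neighboring sites. That possibility would call for a parallel calcium pulldown and add-back titrations. This fragment has only one site, and its intact mass shows that the site is filled, so no vacancy needs explaining.

We will therefore report a one-to-one complex and analyze the existing movies. For each temperature, we will give mean speed, variation between chambers, and the fraction of filaments moving. Conclusions will apply to this fragment.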